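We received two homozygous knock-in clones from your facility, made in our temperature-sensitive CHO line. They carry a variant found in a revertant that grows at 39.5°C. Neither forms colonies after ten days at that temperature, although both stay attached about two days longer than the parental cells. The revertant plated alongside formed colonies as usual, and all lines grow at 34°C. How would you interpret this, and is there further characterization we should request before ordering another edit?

The variant alone is not sufficient to restore growth at 39.5°C, but it could still be a partial suppressor, so test slightly cooler before ordering another edit. Your controls make the negative convincing at that temperature, since the revertant formed colonies and both clones grow at 34°C. My best bet is that the revertant depends on another change, with this variant being either a passenger or a contributor that falls short of the threshold for growth without that help. The extra two days of attachment in both clones hints at a contribution, but attached cells may be arrested or dying, and CHO subclones often differ that much without editing.

To test for partial suppression, step the parent down from 39.5°C in half degrees until a few colonies appear, since a small gain in function should show there. The window may be narrow, and you will have to find it for your line. Then compare both clones with the parent, the revertant and three or so unedited subclones, ideally from the same editing run. Plate a few hundred cells per dish in triplicate, let them attach overnight at 34°C, and score colonies at 34°C and at each step from that threshold to 39.5°C, measuring temperature beside the dishes. In parallel, hold plates at 39.5°C for one, two, four or six days, then return them to 34°C. This shows whether the lingering cells are still viable.

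I would also request confirmation that the clones express the variant as intended, using cDNA sequencing and a western blot if an antibody exists. Ask for copy number at the locus too, unless already supplied, because a deletion on one allele can look homozygous. Be sure to have the original ts gene checked in the revertant for sequence, copy number and expression, if its identity is known. Back mutation, a second change within that gene or amplification of the ts allele could each explain the rescue. Also check whether the revertant is heterozygous for your variant, as a homozygous edit may behave differently.

If both knock-ins outperform the unedited subclones, even if only at milder temperatures, the variant is a partial suppressor, so keep them as the background for the next candidate. If they don't, return to the revertant's sequence data, including copy number changes. The most informative next edit would then usually be a stronger candidate in the parent, but rule this variant out only if correcting it in the revertant also changes nothing.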